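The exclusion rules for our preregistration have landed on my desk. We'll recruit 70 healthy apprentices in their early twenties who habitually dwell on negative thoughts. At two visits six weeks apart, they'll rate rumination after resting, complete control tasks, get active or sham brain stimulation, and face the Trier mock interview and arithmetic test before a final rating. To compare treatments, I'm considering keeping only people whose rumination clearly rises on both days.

That rule would discard nearly everyone. With this procedure, about 40% of healthy young high ruminators rise reliably from the early rest on the first day, and scarcely any on the second. Around a third finish the repeat reliably lower. I mustn't call that a reversed response, because the decline could have come before the interview.

So I want three ratings: after seven minutes of opening rest, immediately before stress, and after seven minutes of closing rest. For both baselines I'll compute (post − pre) / (SD × √(2 × (1 − r))), taking SD from baseline scores and r as scale reliability, with the denominator unchanged between days. I'll report each day's counts above 1.96, below −1.96 and in between.

I'll describe the repeat as failed only if neither baseline gives a mean rise and increases sit near the 2.5% expected by chance. A racing pulse won't count as success.

I'm deleting the exclusion rule and recommending single-exposure parallel groups. If the team keeps both days, the first-day comparison goes in as primary.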